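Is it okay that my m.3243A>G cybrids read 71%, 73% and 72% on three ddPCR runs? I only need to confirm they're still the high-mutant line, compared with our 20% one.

Yes, that's fine. Readings of 71%, 73% and 72% are within normal ddPCR variation and far from 20%, so this is clearly your high-mutant line. Record it as about 72% with the passage number and carry on.

Heteroplasmy can drift in culture, so recheck after thawing or prolonged passaging, and freeze a few vials now if your stocks are low.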